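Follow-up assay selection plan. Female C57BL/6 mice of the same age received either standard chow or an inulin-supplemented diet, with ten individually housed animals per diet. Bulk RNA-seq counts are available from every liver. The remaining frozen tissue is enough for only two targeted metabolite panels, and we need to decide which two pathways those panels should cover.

Before committing tissue, we will examine edgeR dispersions and plot signal-to-noise scores in 1,000-gene bins ordered by mean count. Inbred mice can be so alike that scores rise with abundance, making sample-permuting gene-set enrichment analysis (GSEA) nominate spurious pathways. If the spread widens steadily beyond a few tens of reads, we will use unweighted, preranked GSEA on signed scores for all expressed genes. Flat spread with dispersions mostly above 0.1 will justify sample permutation. Because gene correlation inflates preranked significance, both chosen pathways must also have support from the camera test.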